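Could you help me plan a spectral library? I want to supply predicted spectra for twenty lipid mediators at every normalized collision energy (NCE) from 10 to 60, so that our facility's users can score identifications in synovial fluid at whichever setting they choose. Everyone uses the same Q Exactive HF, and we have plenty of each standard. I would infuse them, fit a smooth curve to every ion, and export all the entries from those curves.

Relative ion intensities of lipid mediators on a Q Exactive HF often hold nearly level from NCE 10 to about 18. A smooth curve can slope through that stretch, giving your library false ion ratios and lowering the scores of correct matches. I would build it this way.

1. Acquire every integer NCE from 10 to 60, about 16 scans each. Allow about two minutes per standard.
2. Extract ions within 5 ppm and express them as fractions of each scan's total. Plot these and mark where any level stretch ends for each analyte.
3. Fit each ion with a shifted, scaled log-normal by bounded least squares from a grid of starting values, keeping the lowest Akaike information criterion.
4. Examine residuals across energy. They are generally well below 0.1, but either end can miss systematically. For a poor low end, try excluding the level points and check whether the remaining residuals improve.
5. Most importantly, change the export. Fill entries inside each level stretch with averaged measured spectra, and generate entries from the curves only above it.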